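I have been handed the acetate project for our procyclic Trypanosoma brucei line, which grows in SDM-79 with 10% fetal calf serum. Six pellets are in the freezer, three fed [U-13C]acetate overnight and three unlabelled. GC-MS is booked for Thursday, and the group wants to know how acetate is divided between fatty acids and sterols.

My instinct is that fatty acids, being more plentiful, will label best. But serum can fill that pool, and similar acetate input spread through five to ten times more material could vanish into natural 13C background while endogenous sterols label clearly. I'll divide independently estimated tracer carbon by pool carbon. If that approaches control scatter, I'll use [14C]acetate, whose background is negligible, and divide each separated class's dpm by the medium's dpm per nmol of acetate. Dilution may not explain everything, but flat enrichment won't justify my writing "no synthesis".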